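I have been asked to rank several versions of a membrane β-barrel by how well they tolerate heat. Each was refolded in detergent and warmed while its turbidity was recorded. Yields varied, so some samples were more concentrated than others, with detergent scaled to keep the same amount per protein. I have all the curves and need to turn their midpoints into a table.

I can't rank these yet, because matching the ratio doesn't make scans comparable. Raising both concentrations can raise the midpoint. Apparently the added detergent protects more than the added protein harms, even with micelles already in large excess.

I'll take one version and vary protein fivefold at fixed detergent, then vary both eightfold at fixed ratio. I need both series because they can trend in opposite directions, and the evidence is too narrow to predict my shift. Then I'll rescan every version at one protein concentration, detergent concentration and heating rate.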